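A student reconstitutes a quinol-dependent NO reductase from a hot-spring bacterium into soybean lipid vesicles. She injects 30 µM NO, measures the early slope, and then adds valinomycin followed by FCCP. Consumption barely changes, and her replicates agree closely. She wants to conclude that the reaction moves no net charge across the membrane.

**Why is her conclusion premature?** Valinomycin may inhibit the enzyme, cancelling the stimulation from uncoupling. Adding FCCP does not remove it.

**How can she find out?** She should test each ionophore and their mixture against solvent on enzyme in detergent, where gradients cannot form. She should then uncouple fresh vesicles using only a protonophore that left activity unchanged.

**Which slopes should she compare?** She should divide uncoupled by coupled slopes from separate traces at identical NO, around 5–10 µM. Above roughly 20 µM, substrate inhibition can hit uncoupled vesicles hardest.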